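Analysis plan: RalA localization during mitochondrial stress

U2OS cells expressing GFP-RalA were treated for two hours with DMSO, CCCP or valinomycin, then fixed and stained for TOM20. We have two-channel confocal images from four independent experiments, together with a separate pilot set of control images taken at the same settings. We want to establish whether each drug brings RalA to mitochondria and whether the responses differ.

**1. Establish the geometry for each drug.** We will draw intensity profiles across mitochondria before choosing a score. Ral tends to collect in puncta beside mitochondria after CCCP and in rings after valinomycin. Manders coefficients and intensity within the TOM20 mask can miss those puncta, making a difference in shape look like a difference in recruitment. We will not normalize to a surrounding band, since RalA arriving there raises the denominator and can turn a gain into an apparent loss.

**2. Choose one readout.** If peaks coincide throughout, overlap will suffice. If any treatment gives offset peaks, all conditions will receive the proximity analysis below.

**3. Score the images.** Each channel will be median filtered, top-hat filtered and thresholded. In a sliding square window, we will count TOM20 pixels (m), RalA pixels (p) and pixels in either mask (u), then calculate min(m/p, p/m) × (m + p)/(2u). Windows lacking either channel score zero. The index is the mean of the nonzero scores.

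**4. Fix the window beforehand.** Using only the pilot controls, we will try powers of two from 4 pixels to a cell's width and keep the size that separates them best. Tuning on the main data would inflate significance.

**5. Test for artifacts.** We will vary thresholds and record how many windows are excluded. Because depolarized mitochondria crowd around the nucleus, we will also compare puncta-to-mitochondria distances with those of puncta randomly repositioned in the same region.

**6. Compare and interpret.** Each experiment will contribute one mean per condition. We will report no detectable relocalization only if proximity is also unchanged and depolarization is confirmed in parallel wells. The index has had little validation, so we will show the distances alongside it. An increase will indicate accumulation near mitochondria, without establishing contact or membrane insertion.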